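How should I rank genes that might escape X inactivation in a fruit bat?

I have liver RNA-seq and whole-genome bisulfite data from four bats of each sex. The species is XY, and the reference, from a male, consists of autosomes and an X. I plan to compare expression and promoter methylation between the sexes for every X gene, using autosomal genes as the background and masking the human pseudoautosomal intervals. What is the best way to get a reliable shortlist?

Best answer: Your reference came from a male yet lists no Y. Megabases of Y could be sitting in its X or autosomes, contaminating both gene sets with apparently male-biased genes. Human intervals won't catch them.

Before ranking, normalise each bat's bisulfite depth to its autosomes and compare the sexes window by window. Don't require coverage in both, as that erases the signal. Flag regions where female depth is under roughly 30% of male depth, verify them by male-specific PCR, and remove their genes. Some Y will evade this filter, so also investigate any remaining gene expressed only in males.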